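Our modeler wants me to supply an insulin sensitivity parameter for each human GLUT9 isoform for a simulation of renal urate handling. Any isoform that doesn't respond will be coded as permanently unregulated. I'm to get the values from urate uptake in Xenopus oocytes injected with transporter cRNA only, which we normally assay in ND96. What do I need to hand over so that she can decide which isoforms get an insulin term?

An insulin fold change for GLUT9 in these oocytes belongs to the buffer it was measured in. GLUT9a doesn't detectably respond in ND96, which has 2 mM K⁺, but insulin increases its uptake by a factor of about three when K⁺ is omitted. GLUT9b has the larger ratio in the first case, and GLUT9a in the second. Our routine assay would therefore get a responsive isoform coded as incapable of regulation.

Here is what I need to do.

1. I'll inject one batch with GLUT9a cRNA, GLUT9b cRNA or water, and hold everything in ND96 during expression to protect the ion gradients.
2. I'll mix an isotonic K⁺-free solution of 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4.
3. I'll split each group between that solution and ND96, then again between 1 μM insulin and vehicle. Each set stays in its assigned buffer through treatment and uptake, at about 25°C, with uptake timed within the linear range.
4. I'll deduct the water-injected value for the same buffer and treatment.
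5. From the corrected values, I'll calculate the increment as insulin minus vehicle, and the fold change as insulin divided by vehicle.

She needs the increments because the starting levels diverge. The isoforms begin about level in ND96, but without K⁺, GLUT9b's basal uptake is nearly threefold higher. Applying my ratios to one shared baseline would misstate the extra transport.

I won't give her a mechanism to encode, since stronger signaling and extra headroom from lowered basal transport are both only conjectures. The K⁺-free values show capacity to respond in an unphysiological bath, so they shouldn't become kidney constants.

I'll send baselines, increments and ratios labeled by buffer, and recommend an adjustable insulin term for both isoforms.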